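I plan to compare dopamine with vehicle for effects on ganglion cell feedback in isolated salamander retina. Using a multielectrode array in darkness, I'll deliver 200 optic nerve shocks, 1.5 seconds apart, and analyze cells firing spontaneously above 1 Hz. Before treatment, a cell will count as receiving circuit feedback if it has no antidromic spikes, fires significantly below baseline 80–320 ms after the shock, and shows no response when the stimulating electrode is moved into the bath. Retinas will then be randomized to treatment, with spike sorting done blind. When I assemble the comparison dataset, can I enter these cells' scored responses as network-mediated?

We want to know whether anything other than input from the circuit could make a cell pass all three criteria. The obvious candidate is direct activation of its own axon, followed by refractoriness or an afterhyperpolarization. Excluding cells with antidromic spikes removes that route. Could the shock artifact conceal such a spike? Conduction along the unmyelinated intraretinal axons is slow, which helps separate spikes from the artifact. Recovery from an occasional missed spike should also be strongest in the first tens of milliseconds, making it a poor explanation for suppression across 80–320 ms.

Next we consider current spreading from the electrode to the retina. The bath control tests for effects of passing current without driving the nerve, and any cell that responds is excluded. Darkness removes visual responses locked to the stimulus. Slow drift is also an unlikely explanation, since baseline and response periods alternate every 1.5 seconds.

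Do we have enough spikes to see a decrease? The window is 0.24 seconds long, so 200 shocks give us 48 seconds of observation, or about 48 expected spikes at the 1 Hz cutoff. Poisson variation is about seven spikes, making substantial suppression detectable even in the slowest cells. We may miss weak feedback and admit an occasional chance positive, as with any significance threshold, but neither supplies a systematic alternative mechanism.

Finally, selecting cells for suppression means their responses may shrink on retesting through regression to the mean. Because we classify before randomizing retinas, that affects dopamine and vehicle alike, as does rundown. Dopamine cannot influence which cells qualify, and blind sorting keeps treatment knowledge out of spike assignment.

We are left with delayed suppression that depends on stimulating the nerve, in cells that were not themselves driven antidromically. That is what network-mediated means here, without specifying which synapses or gap junctions carry it. The risk of mislabelling is small, so we can enter the scored responses as network-mediated and proceed as planned.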